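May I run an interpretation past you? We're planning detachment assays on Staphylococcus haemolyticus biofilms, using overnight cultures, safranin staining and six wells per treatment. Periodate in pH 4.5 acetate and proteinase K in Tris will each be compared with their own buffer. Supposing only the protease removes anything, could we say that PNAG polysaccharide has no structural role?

Many reviewers would ask about effects of the acidic buffer, but your acetate-only wells cover that. The weaker link is that you would be clearing a suspect because an attack on it changed nothing visible. Long molecules can take considerable chemical damage and go on holding cells together, so long as they aren't chopped up.

That is the probable reason why periodate, a ring-opening reagent, can leave PNAG-dependent S. epidermidis biofilms standing. Some groups never observe this, and extending it to your species is conjecture. If it does extend, you would overlook the sugar half of a mixed matrix.

So you could say that protein contributes, but PNAG would remain undetermined, even with a successful periodate control. One biofilm can require both. Settle it with parallel wells of dispersin B, which splits the PNAG backbone, starting at 20 µg/ml for 30 minutes at 30°C. Include its buffer and known PNAG-dependent and PNAG-independent strains, and blot your isolates with anti-PNAG antibody. If the enzyme and blot are both negative, your claim stands. If the enzyme removes what periodate left, report dependence on both PNAG and protein.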